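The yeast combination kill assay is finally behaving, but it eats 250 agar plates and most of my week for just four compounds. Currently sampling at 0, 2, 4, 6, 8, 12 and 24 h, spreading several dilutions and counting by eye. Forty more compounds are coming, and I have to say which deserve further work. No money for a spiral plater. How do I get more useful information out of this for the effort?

Screen all forty at a single late endpoint using drop counts, and save time courses for the best five or so. If the partner drug is an azole, use 72 h: combinations that tie at 24 h can separate later as survivors of one regrow. This may vary with strain and drugs, so first count your four existing combinations at 24, 48 and 72 h.

Run each compound alone and with one fixed concentration of the partner drug, ideally at two compound concentrations, in deep-well plates. Share the starting count, solvent and partner-only controls, and include your best existing combination in every run. Keep your current medium and inoculum.

Make tenfold dilutions with a multichannel and spot 10 µL drops onto well-dried agar. A square plate holds six samples at six dilutions, so the screen takes about 30 plates per run. Incubate at 30°C, photograph while colonies are small, and count spots with roughly 3 to 30. Recheck the agar at 48 h, and compare against your spread plates once.

One colony in a neat drop represents 100 CFU/mL, so spread 100 µL where you need to demonstrate near-complete killing. If neat spots grow less than their dilutions predict, wash the cells to remove drug carryover.

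Repeat on another day, then rank by log reduction from the starting count and improvement over the better single agent. Three logs and two logs, respectively, are the usual fungicidal and synergy thresholds. For the finalists, 0, 24, 48 and 72 h will probably do. Keep sampling cultures that seem cleared, and report any rebound from the lowest count.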